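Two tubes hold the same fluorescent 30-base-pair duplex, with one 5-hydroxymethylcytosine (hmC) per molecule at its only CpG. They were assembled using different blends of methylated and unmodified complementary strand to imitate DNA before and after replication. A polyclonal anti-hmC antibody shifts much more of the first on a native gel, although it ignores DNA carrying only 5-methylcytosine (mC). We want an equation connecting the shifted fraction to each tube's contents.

Each shifted molecule is a duplex that presented both strands to the antibody. Thus F = shifted/(shifted + free) is a weighted sum. With antibody in excess and a proportion p of methylated complements,

F = p × b(hmC/mC) + (1 − p) × b(hmC/C),

where b is each pure duplex's bound fraction. Counting hmC assumes equal b values. If b(hmC/C) stays near zero, F instead follows p. The term b(mC/mC) never appears, so that control settles nothing. Measure both coefficients by titrating pure, matched duplexes, since this inequality is established for only one polyclonal.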